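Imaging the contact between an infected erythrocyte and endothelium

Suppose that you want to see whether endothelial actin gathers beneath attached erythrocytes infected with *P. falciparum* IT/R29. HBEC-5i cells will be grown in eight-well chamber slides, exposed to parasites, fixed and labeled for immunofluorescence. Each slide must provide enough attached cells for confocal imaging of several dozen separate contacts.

Add the parasites as rings on the day before fixation. IT/R29 forms rosettes, and the customary hour with trophozoites leaves almost nothing to image, whereas overnight coculture gives around eight times the binding. Rings probably reach the surface before rosettes can shield them, although contact time, medium or washing may account for the gain.

Prepare unpurified rings at 5% parasitemia and 1% hematocrit in supplemented DMEM-F12 containing 10% fetal bovine serum. Pipette 500 µl onto each monolayer, which should exceed 70% confluence, and leave it undisturbed overnight at 37°C under 5% CO₂.

Detach the chambers and invert the slide on tube lids for 30 minutes in a 90-mm dish with 10 ml of warm, bicarbonate-free RPMI, pH 7.2. The preference for this gravity wash over jar rinsing rests on bench experience alone. Survey ten fields, because attached cells gather on occasional endothelial cells.

Success varies among laboratories, so first compare both starts with identical medium and washing, no agitation, and binding and nonbinding controls. If rings supply clearly more contacts, prepare all imaging slides that way.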